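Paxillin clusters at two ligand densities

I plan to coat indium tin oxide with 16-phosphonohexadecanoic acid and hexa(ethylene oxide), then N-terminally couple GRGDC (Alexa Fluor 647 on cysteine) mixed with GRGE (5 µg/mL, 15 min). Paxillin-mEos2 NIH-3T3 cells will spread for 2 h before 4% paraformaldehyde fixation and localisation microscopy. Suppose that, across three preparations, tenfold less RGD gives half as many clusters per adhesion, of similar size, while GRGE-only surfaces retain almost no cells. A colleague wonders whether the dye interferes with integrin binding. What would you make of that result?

The obvious reading is that ligand density controls how many paxillin clusters assemble within an adhesion, while the size of each cluster is fairly insensitive to it.

Could the dye undo that? Alexa Fluor 647 is charged, larger than the peptide and attached next to the aspartate, so some effect on integrin affinity is plausible. To overturn the reading, though, it would have to prevent RGD binding, leaving cells attached by another route, or affect binding differently at the two densities.

The GRGE control argues strongly against the first possibility. Those surfaces retain almost no cells, so the passivating layer works and attachment depends on the labelled peptide. Cells on that peptide also spread and build paxillin-containing adhesions, which is what integrin engagement produces and which mere sticking to a dye would not readily explain.

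As for the second, every RGD carries the same dye in the same position on both surfaces, so any loss of affinity is shared. It could shift the absolute density needed for a given response, but the tenfold difference in ligand supply remains. If crowded dyes obstructed binding, they would do so most on the denser surface, which would tend to shrink the difference you see. The dye therefore gives no good reason to doubt the comparison.

The straightforward reading holds. Across your three preparations, tenfold less RGD gives adhesions with about half as many paxillin clusters, each of similar size at your resolution. The response is much less than proportional to ligand density, and it fits a modular organisation in which cells adjust to scarcer ligand by assembling fewer units of a characteristic size.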